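Conditions applied for one purpose act on every group that is susceptible to them. A chemist who uses bromotrimethylsilane to unmask both an ethyl phosphonate and an amine also generates ethyl bromide. This can ethylate the amine, turning part of the desired compound into a stubborn impurity.

A biochemist who attaches a bulky tag to sulfur-modified proteins may see only single subunits on a gel, although the untagged sample consists entirely of linked pairs. Tagging probably severs the delicate bridge. Both workers end up examining something of their own making.

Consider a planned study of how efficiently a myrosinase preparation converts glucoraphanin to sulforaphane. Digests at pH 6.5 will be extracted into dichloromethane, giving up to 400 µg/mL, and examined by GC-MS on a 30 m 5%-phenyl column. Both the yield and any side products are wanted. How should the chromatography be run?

Sulforaphane corresponds to the amine or the bridge, and heat to the reagent. The resulting 3-butenyl isothiocyanate could be blamed on the enzyme, which would appear less efficient and less selective than it is. Unlike a tag, heat cannot be omitted, so we need to know where it does damage.

For sulforaphane, short exposures are tolerable. An inlet at 225 °C with a 20:1 split converts under 1%, and a transfer line at 290 °C converts none detectably. The long passage through the column, however, can cause breakdown at only 170 °C. Raise the oven from 60 to 150 °C at 10 °C/min and wait there for 14 minutes, extending this if elution is incomplete, before cleaning at 280 °C.

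Run pure sulforaphane ahead of the digests and display m/z 113 for the full chromatogram. A negligible peak at the product's normal time clears only the inlet. To clear the column, confirm that no broad hump precedes sulforaphane.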